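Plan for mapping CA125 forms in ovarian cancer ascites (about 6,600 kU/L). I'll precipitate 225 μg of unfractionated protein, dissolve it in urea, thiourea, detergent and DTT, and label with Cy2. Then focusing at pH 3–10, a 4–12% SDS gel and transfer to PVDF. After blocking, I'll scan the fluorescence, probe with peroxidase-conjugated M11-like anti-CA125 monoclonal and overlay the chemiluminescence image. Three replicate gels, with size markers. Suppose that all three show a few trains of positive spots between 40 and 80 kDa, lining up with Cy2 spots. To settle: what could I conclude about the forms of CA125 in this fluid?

I first ask whether the CA125 I know about could appear on this gel. It is carried on MUC16, a heavily glycosylated mucin in the megadalton range, which would redissolve poorly and barely enter either the focusing strip or the SDS gel. Reduction can also weaken M11-type epitopes, which depend on disulfide-stabilised domains. The main form could therefore be invisible, and anything at 40–80 kDa would have to be a fragment or another protein.

Could fragments give those Cy2 spots? At roughly 30–50 mg of protein per mL, 225 μg represents about 5–7 μL of ascites, containing some 30–50 units of CA125. Conversion to mass is uncertain, but that is probably nanograms to tens of nanograms, and only a part would be small fragments, divided among many spots. The visible Cy2 trains in this region of unfractionated ascites will be dominated by albumin, transferrin, antitrypsin, fibrinogen, haptoglobin and immunoglobulin heavy chains, present in microgram amounts or more.

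That makes the alignment worrying. With an excess of hundreds to thousands of times, even weak binding of the antibody or its conjugate to denatured plasma proteins could outshine real antigen. Trains do not identify a mucin, since ordinary plasma glycoproteins form them too. A true fragment could lie beneath one, but repeated coincidence with abundant spots favours cross-reaction, and three gels would reproduce that faithfully.

I could conclude only that this antibody reproducibly binds material at 40–80 kDa, most likely abundant plasma proteins. I could claim neither small CA125 forms nor the absence of large ones. I would probe parallel blots with an isotype-matched peroxidase conjugate, with antibody preabsorbed on purified CA125, and with an independent anti-CA125 antibody, then look for MUC16 peptides in the excised spots by mass spectrometry. To map the real size distribution, I would use size-exclusion chromatography with a CA125 immunoassay, or a non-reducing agarose gel.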